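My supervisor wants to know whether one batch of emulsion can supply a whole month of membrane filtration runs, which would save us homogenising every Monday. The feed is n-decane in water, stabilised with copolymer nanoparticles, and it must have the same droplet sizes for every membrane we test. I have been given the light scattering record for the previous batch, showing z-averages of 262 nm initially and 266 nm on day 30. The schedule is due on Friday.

This schedule depends on the whole distribution holding still, which those averages cannot establish. Decane can ripen through the water, and a coarse population could develop behind a steady z-average, confounding our membrane comparison. I will follow a batch by analytical centrifugation, fresh and then weekly, because that separates droplets by size. On the overlaid volume-weighted distributions I will watch the standard deviation most closely, alongside the mean and any second population. A batch gets retired once changes exceed replicate scatter. Until I know when that happens, we keep homogenising on Mondays.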